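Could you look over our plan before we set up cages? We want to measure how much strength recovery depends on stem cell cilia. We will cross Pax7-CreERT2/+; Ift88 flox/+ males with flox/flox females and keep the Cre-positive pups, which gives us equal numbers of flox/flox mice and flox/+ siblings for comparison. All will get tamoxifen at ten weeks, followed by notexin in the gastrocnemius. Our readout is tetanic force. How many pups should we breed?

A result from this cross would probably understate how much cilia matter. Your comparison mice lose one Ift88 allele in their stem cells, which can itself impair ciliation and regeneration. If they have half the knockout deficit, you will see half the real effect and need four times as many mice to detect it.

Switch to flox/+ mothers. Compare Cre-positive flox/flox mice with Cre-positive +/+ littermates, giving both tamoxifen, and treat any Cre-positive heterozygotes as a separate partial-loss group.

Record force before injury and on days 7 and 14, dividing by each animal's baseline. Take the SD and between-group difference from a pilot, since controls may not recover fully either. For 80% power at 5% significance, you need n ≈ 16(SD/difference)² per group. Each required genotype is an eighth of the pups, so breed about 8n.

The size of the heterozygote deficit is poorly established. You can estimate its share of the knockout deficit as (control − heterozygote)/(control − knockout), but a nonsignificant gap is no reason to merge groups.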